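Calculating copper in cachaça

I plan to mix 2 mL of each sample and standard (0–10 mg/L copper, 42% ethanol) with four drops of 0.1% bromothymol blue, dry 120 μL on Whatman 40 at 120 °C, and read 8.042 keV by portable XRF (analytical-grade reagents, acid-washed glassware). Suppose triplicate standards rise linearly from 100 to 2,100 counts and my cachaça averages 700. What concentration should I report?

Follow a copper ion from the glass onward. In the cachaça it is dissolved Cu(II), partly associated with acetate and other organic ligands. The four drops of indicator dilute it by roughly 5–10%, but its counterparts in the standards are diluted equally, so that cancels. While it waits to be spotted, the mildly acidic spirit keeps it dissolved, with little tendency to stick to the glass.

In its first seconds on the paper, it travels outward with the liquid until it binds to the cellulose or the solvent disappears. Could ligands in the spirit carry it farther than copper in a standard, beyond the area the beam sees? A 10% error would need about a tenth of the measured copper to be displaced in samples alone. That seems unlikely for an ordinary distillate, since similar ethanol content, identical volumes and rapid drying should give similar spots. The dye shows where the liquid went, helping you centre each one.

Over the next few minutes at 120 °C, ethanol, water and volatile acids leave, while the copper stays as a nonvolatile residue, however long it then waits. It may change ligands, but its X-ray emission comes from inner-shell electrons and is effectively indifferent to that.

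Under the beam, it sits beside much more bromine from the indicator, which might seem a source of interference. However, bromine emits at about 11.9 keV, well resolved from copper, and roughly ten micrograms of dye spread through the paper absorbs negligibly. Any added background is also in your zero standard. The copper is therefore still present and measurable on the same terms as in the calibration.

Your slope is (2,100 − 100)/10 = 200 counts per mg/L, so the sample contains (700 − 100)/200 = 3.0 mg/L. Report 3.0 mg/L copper in the original cachaça, with no further dilution correction.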